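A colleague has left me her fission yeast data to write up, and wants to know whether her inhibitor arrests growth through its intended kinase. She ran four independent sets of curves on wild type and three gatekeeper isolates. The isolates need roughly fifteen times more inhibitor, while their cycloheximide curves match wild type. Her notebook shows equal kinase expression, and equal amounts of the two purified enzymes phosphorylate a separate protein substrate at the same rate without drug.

Is there any reason to distrust a simple EC50 ratio here? It misleads when the gatekeeper change weakens the kinase, the cells come to rely on a backup, and the drug inhibits that backup as well. Resistance can then be masked. Her mutant, though, handles a separate substrate at the full rate and is present at the usual level. There is no lost activity to make up, so I have no reason to order inhibitors for backup kinases.

I'll do the standard analysis. For each run, I'll fit the curves and take the log of EC50(mutant)/EC50(wild type), checking that the isolates agree before averaging them. The four run averages give me a mean and a t-based confidence interval, which I'll convert back to a fold change. Cycloheximide gets the same treatment.

Provided the inhibitor's interval lies well above one and cycloheximide stays near one, I'll write that the data support growth arrest through the intended kinase at doses effective in wild type. Her substrate assay can go beside the curves in the figure.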